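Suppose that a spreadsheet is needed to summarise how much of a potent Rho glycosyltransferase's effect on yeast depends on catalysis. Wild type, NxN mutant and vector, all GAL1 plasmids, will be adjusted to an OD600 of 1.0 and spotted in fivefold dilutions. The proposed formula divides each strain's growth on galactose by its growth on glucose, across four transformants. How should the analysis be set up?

Unequal inocula would be most people's concern, but the densities are matched beforehand. The weakness lies in using a suppressed state as a blank. Any activity that persists there gets built into the baseline. Gene editors meet this when a disrupted gene still yields some protein, probably from a later start site, and using that mutant as background understates every sample.

Here the denominator may already contain the effect, since wild type can inhibit growth on glucose, probably through leaky expression. The numerator may hide the difference, since the induced mutant can also stop growth, probably through residual activity. Both ratios would be zero, and catalysis would seem to contribute nothing.

Drop the ratio, and analyse glucose as low expression and galactose as high expression. On each plate, record how many dilution steps each construct falls behind vector. A shift of k steps means roughly 5^k-fold, so two steps is about 25-fold. Compare wild type with mutant on glucose first. A consistent gap there supports catalytic dependence, and shared failure on galactose should be entered as saturated.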